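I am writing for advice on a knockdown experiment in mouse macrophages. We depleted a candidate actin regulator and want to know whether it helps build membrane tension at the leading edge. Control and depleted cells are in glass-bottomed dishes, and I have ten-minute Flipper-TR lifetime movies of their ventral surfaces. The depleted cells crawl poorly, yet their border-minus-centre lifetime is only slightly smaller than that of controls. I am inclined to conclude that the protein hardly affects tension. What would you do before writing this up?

Hold that conclusion, because your score would stay positive even if protrusive tension disappeared. Attachment to glass shortens the probe's lifetime by around 0.25 ns. Border pixels include unattached membrane turning upward, so both groups get an elevated rim of 1–2 µm that is independent of actin. Your protein's effect should instead appear in the roughly linear fall that extends some 10 µm behind an advancing edge.

Start with the existing movies. Sort edge sectors into advancing, quiet and retracting, with cutoffs of +0.2 and −0.2 µm/min, so that you compare like with like. Note any stationary sectors that ruffle, as they can sustain a gradient. Build lifetime profiles inward to at least 10 µm where size permits, since a 5 µm reference would cancel part of the signal. For now, fit slopes without the first 2 µm.

Next, collect the baseline that matters most. Treat both control and depleted cells with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, and take each group's rim width from where its profile becomes flat. Knockdown may change shape, so match outlines, preferably with micropatterns, on which this correction was established. Within each group, compute Δτ(d) = τ_untreated(d) − τ_arrested(d) at every distance d.

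During that session, also image about 3 µm higher and segment the upper plasma membrane to get the macrophages' own top-bottom offset. Both offset and rim should persist under arrest, while the long slope should go. Include 85 µM CK-666 as an example of a weakened gradient with lower lifetime.

Finally, compare slopes and absolute lifetimes beyond the rim for each velocity class. A flatter profile behind advancing edges in depleted cells would support a role for your protein. Slow cells may have shallow gradients anyway, so verify that controls show one. Lipid changes also shift lifetime, so quote tension values only after calibration.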